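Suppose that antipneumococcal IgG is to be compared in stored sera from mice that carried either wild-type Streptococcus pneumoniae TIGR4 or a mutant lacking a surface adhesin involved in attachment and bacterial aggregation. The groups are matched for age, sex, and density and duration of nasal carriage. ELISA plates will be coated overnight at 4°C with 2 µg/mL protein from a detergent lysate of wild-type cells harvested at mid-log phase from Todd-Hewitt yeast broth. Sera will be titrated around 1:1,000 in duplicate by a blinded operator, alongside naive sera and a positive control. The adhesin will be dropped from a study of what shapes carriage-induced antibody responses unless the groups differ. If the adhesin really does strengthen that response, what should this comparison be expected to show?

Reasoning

At first glance, wild-type carriage should give higher titers. But an ELISA counts only antibodies whose targets are on the plate, so would the extra antibodies find theirs? A mid-log broth lysate represents rapidly dividing, free-floating bacteria. Pneumococci carried in the nose live largely in attached aggregates and biofilms, with a different mix of proteins. An adhesin that promotes aggregation could strengthen the response mainly by sustaining that state, in which case the added IgG would recognize proteins that are scarce in broth.

How much could that hide? Suppose both groups make 100 units of antibody against shared proteins, and wild-type carriers make another 100 against carriage-associated ones. If the plate detects the latter at a tenth of the efficiency, a true doubling reads as 110 against 100, easily lost in variation between mice. Would antibodies to the adhesin itself rescue the comparison? I would not count on it, since one surface protein is a tiny share of a lysate dominated by cytoplasmic material. A general boost against shared antigens would show up, but nothing given says that the effect must take that form.

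Could unequal bacterial exposure confuse the result instead? Carriage density and duration are matched, so I can set that aside. Saturation or operator bias also seems unlikely, given titration and blinding. Would the controls reveal missing antigens? Naive sera establish background, and the positive control can react strongly with shared proteins, so both could look perfect while the relevant antibodies go undetected.

My forecast is that both groups will exceed naive sera, with a serious risk of little or no difference between them even if the adhesin strengthens the response. I consider that somewhat more likely than a clear separation. I would test the same sera in parallel on plates coated with an equal amount of lysate from biofilm-grown wild-type cells, and would not drop the adhesin on a negative broth-lysate result alone.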